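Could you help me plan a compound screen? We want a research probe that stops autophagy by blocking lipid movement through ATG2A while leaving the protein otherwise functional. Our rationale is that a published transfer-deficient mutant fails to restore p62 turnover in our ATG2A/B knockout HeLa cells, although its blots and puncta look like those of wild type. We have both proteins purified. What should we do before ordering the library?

Test membrane tethering first, because your rationale assumes it survives the mutation. Some such mutants reportedly tether poorly, although the evidence is one unquantified in vitro observation. Blots and puncta cannot show capture of a second membrane.

Titrate both proteins below saturation and measure fluorescent liposome capture by bead-bound membranes, including a no-protein control. Then compare transfer using the same lipids, vesicle sizes and partners. If only transfer is lost, order the library. If tethering also falls, your failed rescue does not establish that a probe blocking transfer alone would stop autophagy.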